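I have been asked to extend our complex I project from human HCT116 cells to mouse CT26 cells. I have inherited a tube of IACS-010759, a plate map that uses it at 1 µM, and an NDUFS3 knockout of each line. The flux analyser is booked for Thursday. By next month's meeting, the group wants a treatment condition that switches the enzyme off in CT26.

Ordinarily I would copy the plate map and look for slower growth, but partial inhibition would pass that check too. A mouse line may need severalfold more IACS-010759. The evidence is too sparse to blame species alone, so I cannot simply apply a multiplier.

Thursday therefore becomes a dose series, from below 1 µM to beyond 5 µM, with FCCP optimized beforehand. I will read basal respiration, then inject drug, oligomycin, FCCP, and rotenone plus antimycin A. My deciding number is the treated FCCP rate over the vehicle FCCP rate, each minus its rotenone/antimycin background. I want the first concentration that takes this to about zero, even if basal respiration disappears earlier.

How will I know it is not too much? Both CT26 genotypes get 72 hours of drug or vehicle with pyruvate and uridine. If the drug slows the knockout, it is hitting something else. Finally, I will permeabilize parental cells and check that the dose eliminates ATP production on pyruvate and malate while succinate still supports it.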